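Attaching a label adds bulk, charge or greasiness, any of which can give a molecule new behaviour.

Probes that crosslink a small molecule to its RNA targets illustrate this. With a capture tag preinstalled, they collect more bystander RNA, probably through weak binding by tag or linker, and the true target can disappear into that background during sequencing.

Likewise, a soluble peptide can become insoluble once given a dye for a binding assay, even far from its binding motif. Nobody knows why, but one solution is to label a different, dye-tolerant peptide that binds the same site.

Both labels spoil the measurement they were added to permit.

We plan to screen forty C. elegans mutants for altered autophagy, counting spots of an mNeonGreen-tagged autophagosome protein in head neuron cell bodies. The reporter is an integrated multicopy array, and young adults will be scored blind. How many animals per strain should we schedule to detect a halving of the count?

Sample size depends on what a single reporter is really counting, and replication cannot remove signal that its label creates. Tag-made spots would resemble the bystander RNA, arising, like the peptide's insolubility, from labelling itself. A constant background of them would shrink a true halving, and useful mutants could be missed.

Unfused mNeonGreen, though monomeric in vitro, makes largely immobile foci in these cells, even weakly at single copy. Their frequency is unknown, so validate before scheduling.

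1. Count foci with the tag alone, matching promoter, expression and age.
2. Compare a fusion to monomeric EYFP (A206K), itself diffuse, at similar expression. Merely reducing dose or moving the tag may preserve false spots.
3. Confirm the remaining spots with an independent autophagosome marker, then calculate animal numbers from the validated reporter's mean and variance.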